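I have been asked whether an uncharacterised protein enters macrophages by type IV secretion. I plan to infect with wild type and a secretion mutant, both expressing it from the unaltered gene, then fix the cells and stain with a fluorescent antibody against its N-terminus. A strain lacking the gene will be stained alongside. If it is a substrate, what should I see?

Antibody cross-reaction is the usual worry, but the deletion strain will expose that. I am more struck by having one large label aimed at one end of the protein. Bulk in the wrong place can prevent the contacts needed for transport. That is probably why some substrates are delivered efficiently only with the CyaA reporter at their C-terminus, and why a negative from one fusion orientation settles nothing.

But the label has to be attached while the protein is travelling. Mine arrives after fixation, when delivery has finished, so the secretion machinery only ever meets the native protein.

Provided enough accumulates to detect, I expect staining outside the bacteria in cells infected with wild type, and none above background there with either control strain. There is no fusion to reverse, so I'll stain as planned.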